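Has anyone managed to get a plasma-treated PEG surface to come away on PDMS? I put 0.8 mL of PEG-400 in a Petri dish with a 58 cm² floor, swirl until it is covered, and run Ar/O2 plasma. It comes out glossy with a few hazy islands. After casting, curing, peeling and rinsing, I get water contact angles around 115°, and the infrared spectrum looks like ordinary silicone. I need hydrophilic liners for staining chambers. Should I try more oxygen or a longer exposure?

Leave those settings for now, because you have about five or six times too much PEG. Your layer is nearly 140 μm deep, whereas successful transfer needs about 20–30 μm.

It is natural to think that the liquid underneath is irrelevant to a surface treatment. But the skin crumples, and its valleys hang about 20–50 μm down. In a shallow layer they can sit on the plastic and hold up the PDMS. Once you pass roughly 50 μm, the skin probably tears and sinks, leaving you with plain silicone. That explanation comes from wrinkle heights rather than direct observation, but your hazy islands and high angles are the expected symptoms.

Here is what to do instead.

1. Give the empty dish an Ar/O2 treatment so PEG will wet it, then note its weight.
2. Add about 6 g of PEG to cover the bottom completely.
3. Prop it mouth down at about 35° over a catch tray, and leave it under vacuum for an hour to drain and degas. A few minutes will not do.
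4. Weigh it again. **You want only 0.13–0.20 g left.** To convert to micrometres, use 10,000 × grams remaining/(1.123 × 58). Anything clinging to the sides makes the floor layer seem deeper than it is.
5. Lengthen or shorten the drain according to that weight, then run the plasma.
6. Look for an unbroken matte finish before casting. If you still see islands, give the next dish more draining time.
7. After peeling and rinsing, test drops in several places and look for PEG absorption near 2860 and 3100–3650 cm⁻¹.

Even at the correct depth, Ar/O2 leaves some patchiness. For more even staining liners, use about 200 nm of ethylene plasma polymer between two argon treatments. Use them fairly fresh, since wetting weakens over months.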